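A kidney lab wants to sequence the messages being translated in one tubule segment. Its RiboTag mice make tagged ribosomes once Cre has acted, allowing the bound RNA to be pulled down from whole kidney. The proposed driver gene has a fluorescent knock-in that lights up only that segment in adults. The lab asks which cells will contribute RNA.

Tagging follows a permanent DNA change, which daughter cells inherit. The pulldown therefore samples all descendants of any cell that ever recombined, and adult fluorescence cannot identify those ancestors. Mouse BCMA (Tnfrsf17) shows how far this can go: adults express it only in antibody-secreting cells, yet it flickers on at four to eight cells, and constitutive BCMA-Cre marks the entire body.

It follows that you should read the driver's expression separately for every stage from egg to early post-implantation embryo. An early signal is only a warning, so stain for the tag across organs before sequencing.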